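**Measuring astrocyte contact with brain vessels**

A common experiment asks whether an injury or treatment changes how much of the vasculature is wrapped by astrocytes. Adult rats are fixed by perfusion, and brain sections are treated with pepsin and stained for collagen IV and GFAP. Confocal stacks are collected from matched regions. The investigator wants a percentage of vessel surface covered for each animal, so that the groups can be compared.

A percentage taken straight from a collagen IV mask is likely to be too low. In this preparation, the segments richest in GFAP often show little or no collagen staining, even in healthy animals and after pepsin. The mask therefore discards the best-covered surface. If it misses a fraction f, then:

True coverage = (1 − f) × visible-segment coverage + f × missed-segment coverage.

The error need not cancel between groups, and no threshold will recover long unstained stretches.

1. Label the vessels independently. This step matters most. Confirm that the label survives processing and continues through dense GFAP. In mice, tomato lectin can miss over a third of vessel area, whereas a cold-perfused fluorescent dextran–acrylamide cast marks nearly all of it and preserves GFAP staining.
2. Compare GFAP staining with conventionally fixed controls, especially if using fluorescent gelatin, which can reduce GFAP-positive area in mice.
3. Build the surface from the independent channel alone. Patching it with GFAP makes the denominator depend on the measured signal.
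4. In pilot animals from every group, compare the collagen-negative fraction of GFAP-rich and GFAP-poor segments at matched depth and caliber.
5. Choose a contact distance from the offset between the vessel label and clearly apposed processes, and hold it constant.
6. For each animal, calculate 100 × surface area within that distance of GFAP / total vessel surface area.
7. Repeat on collagen-positive segments alone to estimate the bias.

If no independent label is possible, describe the pattern qualitatively or explicitly restrict the result to collagen-positive segments. Mention the gaps in figure legends, without treating them as missing basement membrane. Endfeet can also swell without obvious coverage changes, so use electron microscopy to judge their condition.

The evidence for the staining gaps is limited and qualitative, and the label advice comes from mice. Steps 1, 2 and 4 test both in your own tissue.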